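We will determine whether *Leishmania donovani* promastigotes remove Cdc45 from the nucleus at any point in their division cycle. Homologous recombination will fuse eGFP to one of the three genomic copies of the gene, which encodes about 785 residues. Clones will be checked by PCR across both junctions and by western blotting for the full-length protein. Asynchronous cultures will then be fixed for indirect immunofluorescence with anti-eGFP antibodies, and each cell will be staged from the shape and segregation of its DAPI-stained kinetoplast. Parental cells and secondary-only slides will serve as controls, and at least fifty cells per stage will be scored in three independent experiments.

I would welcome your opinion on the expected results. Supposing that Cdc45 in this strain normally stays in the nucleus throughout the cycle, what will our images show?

Let's follow one tagged Cdc45 molecule. It is made from its own locus, enters the nucleus and joins the replication helicase during S phase. Leishmania keeps its nuclear envelope through mitosis, so even when the protein leaves chromatin, it is not spilled into the cytoplasm.

Could eGFP change that journey? We are adding 27 kDa to roughly 87 kDa, so the native protein is already too large for efficient passive passage through nuclear pores. The tag would have to mask a transport signal or disrupt a carrier interaction, which is possible but has no particular support here. Cleaved eGFP could give cytoplasmic haze, but our western would reveal substantial cleavage.

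What about the minutes before fixation? A brief wash is unlikely to provoke export or advance a cycle lasting many hours, and we have imposed no synchronising drug. Each cell should therefore be fixed in the state its kinetoplast reports.

We expect eGFP staining over the nuclear DAPI signal at every stage, including dividing nuclei and both daughter nuclei, with no stage showing nuclear emptying. The kinetoplast should be unstained, and parental and secondary-only slides should show only background. Intensity or texture may vary, but the images should support nuclear retention throughout the cycle.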